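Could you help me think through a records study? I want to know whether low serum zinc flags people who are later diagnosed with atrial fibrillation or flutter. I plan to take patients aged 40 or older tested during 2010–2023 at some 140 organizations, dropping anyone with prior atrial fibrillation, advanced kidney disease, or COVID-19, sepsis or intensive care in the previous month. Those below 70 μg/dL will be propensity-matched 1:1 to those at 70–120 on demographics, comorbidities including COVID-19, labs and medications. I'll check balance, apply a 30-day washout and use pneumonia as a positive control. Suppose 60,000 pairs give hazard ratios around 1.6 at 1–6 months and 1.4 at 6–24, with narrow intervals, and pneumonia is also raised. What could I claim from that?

Your window spans the pandemic, so disrupted care could have affected who was tested and diagnosed. To create hazard ratios of 1.4–1.6, though, low-zinc patients would have to cluster heavily in periods with much higher diagnosis rates. Both groups come from the same window, recent COVID-19 is excluded and earlier infection is matched, so that is an unlikely explanation. Persistence beyond six months argues against imminent diagnoses alone, and pneumonia shows that your design detects an expected association.

With good balance, you could claim that among tested adults aged 40 or older, low zinc flags roughly 60% higher hazard of diagnosed fibrillation or flutter at 1–6 months and 40% higher at 6–24, as a risk marker without established causation.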